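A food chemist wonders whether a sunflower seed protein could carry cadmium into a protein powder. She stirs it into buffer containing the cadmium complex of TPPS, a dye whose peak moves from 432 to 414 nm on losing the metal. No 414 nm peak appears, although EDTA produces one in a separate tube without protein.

**Has she ruled out cadmium binding?**

She has not. Protein can capture released TPPS and shift its absorbance redward until it passes for the cadmium complex. Her EDTA tube lacks protein and cannot expose this.

**What should she change?**

She should repeat with 0.1% SDS, which suppresses the capture, and look for growth at 414 nm and decline at 432 nm against a protein-free blank.

**How can she tell that release is now visible?**

She should add EDTA with both sunflower protein and SDS present, and confirm that the 414 nm peak appears.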